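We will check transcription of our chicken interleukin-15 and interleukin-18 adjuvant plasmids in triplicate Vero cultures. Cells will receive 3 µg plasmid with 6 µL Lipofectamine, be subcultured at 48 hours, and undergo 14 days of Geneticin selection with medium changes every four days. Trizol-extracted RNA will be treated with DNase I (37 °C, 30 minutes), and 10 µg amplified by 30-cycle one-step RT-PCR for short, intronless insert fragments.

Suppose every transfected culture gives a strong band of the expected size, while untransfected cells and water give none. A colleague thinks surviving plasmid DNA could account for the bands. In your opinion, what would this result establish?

If this experiment misled you despite clean controls, the likeliest route is the one your colleague suggests. DNA and cDNA would give identical products from these intronless inserts, and neither water nor untransfected cells contain plasmid, so neither tests the DNase step. The question is whether enough DNA could survive to give strong bands.

You start with roughly 5 × 10¹¹ plasmid copies, which would be a serious worry in a harvest at 48 hours. However, subculture, repeated medium changes and two weeks of degradation and cell division should remove most free plasmid. As a rough estimate, your 10 µg of RNA represents up to a million cells, each retaining perhaps 1 to 100 copies, including integrated ones. If Trizol carries over about 1% of that DNA and DNase leaves 0.1 to 1% of the remainder, around 10 to 10,000 copies would enter the reaction.

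A strong band after 30 cycles typically needs something like 10,000 to 100,000 starting copies. DNA could therefore give a faint band, but strong bands in every culture would require high retention together with consistently poor cleanup, or a failed DNase batch. By comparison, even ten transcripts per cell would supply around ten million templates, and Geneticin selection favours cells carrying transcriptionally active plasmid.

I would read the result as good evidence that both inserts are transcribed in the selected Vero cells, with surviving DNA an unlikely explanation. Your listed controls do not formally exclude it, so run the same RNA without reverse transcriptase, or with that enzyme heat-inactivated before adding RNA if it comes premixed. I expect that lane to be blank or much fainter, which would settle your colleague's objection. The bands would not establish how much cytokine is made, whether it is active, or whether it works as an adjuvant in chickens.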